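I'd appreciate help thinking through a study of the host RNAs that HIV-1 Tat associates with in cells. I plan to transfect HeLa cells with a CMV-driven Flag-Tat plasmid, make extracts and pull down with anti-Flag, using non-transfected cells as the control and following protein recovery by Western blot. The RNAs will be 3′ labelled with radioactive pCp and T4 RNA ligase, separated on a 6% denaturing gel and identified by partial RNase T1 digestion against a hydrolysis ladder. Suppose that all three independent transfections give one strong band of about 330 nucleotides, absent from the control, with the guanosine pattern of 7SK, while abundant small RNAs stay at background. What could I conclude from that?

Native immunoprecipitation with pCp labelling was developed on abundant, stable small ribonucleoproteins. It relies on complexes surviving extraction and on RNAs having a free 3′ hydroxyl and a discrete length. 7SK suits it well, being an abundant polymerase III transcript of about 330 nucleotides in a stable particle. Long or scarce RNAs would be poorly displayed, so one band does not mean that Tat has only one partner.

Tat is less like those classical proteins, since it is very basic and here overexpressed, so I would consider whether it collects RNA after lysis. Indiscriminate sticking should also bring down tRNA, 5S and the abundant snRNAs, which stay at background. Selective binding in the extract is not formally excluded, but to mislead you it would have to account for essentially the whole band. That would require Tat and 7SK to stay apart while concentrated in the same nucleus, then pair efficiently once diluted. This is unlikely, particularly as Tat binds cyclin T1 of P-TEFb, much of which resides in the 7SK particle. Exchange could more plausibly alter the amount recovered.

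You could conclude that Flag-Tat reproducibly and selectively associates with endogenous 7SK, its predominant partner among the RNAs this method displays, and that this very probably reflects an association in the transfected cells. The result does not distinguish direct RNA binding from contact through the particle's proteins, or establish occupancy at the Tat levels found in infection. UV crosslinking of intact cells followed by denaturing purification would support the further claim of direct contact.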